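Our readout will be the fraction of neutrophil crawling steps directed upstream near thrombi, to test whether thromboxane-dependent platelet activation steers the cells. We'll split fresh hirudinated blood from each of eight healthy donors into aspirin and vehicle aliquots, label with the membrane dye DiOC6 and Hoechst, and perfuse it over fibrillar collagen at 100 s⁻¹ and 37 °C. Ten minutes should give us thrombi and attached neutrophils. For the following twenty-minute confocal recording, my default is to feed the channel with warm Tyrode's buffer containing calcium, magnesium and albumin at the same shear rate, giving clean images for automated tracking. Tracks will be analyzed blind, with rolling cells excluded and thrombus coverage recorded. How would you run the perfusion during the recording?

Buffer would give you cleaner images, and its calcium, magnesium and albumin should support integrin-dependent crawling. Washing out aspirin is no concern either, since its inhibition of platelet cyclooxygenase is irreversible.

Matching shear rate does not match force, though. Buffer is roughly a fifth as viscous as blood under these conditions, so wall stress would fall from about 4 to 0.7 dyn/cm². Both arms would share that change, but flow itself can orient crawling cells, and direction is your readout.

The larger question is whether the signal you are testing would still be present. Thromboxane A2 has a half-life of about thirty seconds in water, and flow clears it and other released mediators faster still. Any gradient therefore needs continuous production. In blood, newly arriving platelets activate, make thromboxane and release their granules. Switching to Tyrode's ends that recruitment just as recording begins. The deposited platelets may keep signalling for a while and will retain P-selectin, but their secretion is concentrated early in activation, so you cannot count on it lasting twenty minutes.

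The vehicle arm could then lose the very activity that aspirin is meant to suppress. Neutrophils might crawl well and track beautifully in both arms, yet show similar upstream fractions even if thromboxane-dependent activation normally steers them. Blinding and excluding rolling cells would not reveal this, and coverage cannot distinguish a secreting thrombus from a spent one.

Keeping blood flowing costs some image quality, but confocal sectioning at the coverslip limits background, and Hoechst distinguishes nucleated cells from DiOC6-labelled platelets. Free-flowing cells move far too quickly to be mistaken for crawlers. Volume should also be manageable: a channel measuring 2 by 0.1 mm, for example, would use only about 0.6 mL in thirty minutes. Thrombi will keep growing, probably unequally between arms, and your coverage record will help you interpret that difference.

I would therefore skip the buffer switch and keep perfusing the same labelled, hirudinated aspirin or vehicle blood at 100 s⁻¹ and 37 °C throughout the recording, tracking the neutrophils by their nuclei.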